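How can a strong effect leave almost nothing to measure?

The RNA-binding protein PP7 provides one answer. Although it binds tightly in a tube, each visit to its target in a cell lasts only seconds, for unknown reasons. A camera taking a frame every fifteen seconds misses most visits, and good reporters get discarded.

Screens for factors that differentiate stem cells provide another. The most powerful factors transform their cells within a day, but those cells are then overgrown by unchanged neighbours. After several days, too few may remain to score. These cases have no mechanism in common, yet both measurements are too slow for the thing being measured.

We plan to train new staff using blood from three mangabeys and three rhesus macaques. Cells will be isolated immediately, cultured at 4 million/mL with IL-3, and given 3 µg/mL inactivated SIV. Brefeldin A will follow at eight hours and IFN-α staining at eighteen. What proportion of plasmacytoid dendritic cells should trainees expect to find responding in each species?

The hours before brefeldin A correspond to the gap between frames, or the days before harvest. Cytokine made then is secreted and lost, so expect an undercount, worst in whichever species stops first. That is the mangabey, whose expression is strong at two hours and then falls while macaque expression stays raised. Its cells may look almost unresponsive, though the size of the loss is uncertain, and trainees could blame their technique or the animal.

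Faster imaging and earlier harvests solve the other two cases. Here we can store the signal inside the cell by blocking sooner.

1. Keep processing immediate, as a few hours' delay may blunt mangabey responses.
2. Add 10 µg/mL brefeldin A two hours after the virus in both species.
3. Harvest at eighteen hours, expecting roughly two-thirds positive in macaques and two-fifths in mangabeys, with wide variation between mangabeys.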